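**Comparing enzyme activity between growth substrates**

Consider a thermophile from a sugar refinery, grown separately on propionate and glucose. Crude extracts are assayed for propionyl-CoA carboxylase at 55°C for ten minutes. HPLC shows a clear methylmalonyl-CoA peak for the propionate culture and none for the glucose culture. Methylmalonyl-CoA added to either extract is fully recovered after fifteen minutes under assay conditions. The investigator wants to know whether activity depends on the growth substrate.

An absent peak indicates low activity provided that the product lasts long enough to be measured. In some hot extracts, hydrolysis removes methylmalonyl-CoA too quickly, even with no further metabolism. Such extracts call for incubation with [¹³C]bicarbonate and GC-MS detection of labeled methylmalonate.

In this example, the added thioester survives in both preparations for longer than the assay takes. Product loss therefore cannot explain the difference, and direct chromatography is the appropriate measurement.

Convert peak areas at 260 nm to amounts using a methylmalonyl-CoA calibration curve. Take several time points, fit the linear portion, and subtract any slope in a control without ATP. Divide by the mass of protein to obtain specific activity. For the glucose culture, report an upper bound, calculated as the smallest detectable amount of product divided by incubation time and protein mass. Repeat with independently grown cultures.

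If the pattern holds, conclude that carboxylase activity is higher after growth on propionate and below the detection limit after growth on glucose.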